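Forty-eight plaques picked from a plate can contain no sugar-binding phage at all, even though the selection is working. Rare binders may gain only ten- or fifteenfold per round, possibly because they bind weakly and grow slowly, so the customary three rounds leave them hidden. Stop any gradual process where a brisk one would finish, and it can look like a failure.

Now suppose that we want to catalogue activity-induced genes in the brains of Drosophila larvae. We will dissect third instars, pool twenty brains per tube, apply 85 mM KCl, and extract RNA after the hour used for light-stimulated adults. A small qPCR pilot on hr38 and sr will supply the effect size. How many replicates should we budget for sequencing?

Notice that our effect size depends on an inherited stopping point, which could catch the response barely started. The hour is our three rounds, and the transcripts are our scarce binders. We might pay for many replicates and obtain a very precise list of stress genes.

In dissected adult brains, KCl is known to induce genes more slowly than light- or heat-driven firing, though nobody knows why. An hour gives only about 2.5-fold for hr38 and 1.5-fold for sr, and the harvest belongs at about 90 minutes. For larvae that is a suspicion, so test it before you budget. Run the pilot at 60, 90 and 120 minutes, with matched saline and freshly dissected controls, and add a heat-shock gene. Take the earliest time when the markers stand clear and stress no longer dominates, and calculate your replicates from the effect and scatter there.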